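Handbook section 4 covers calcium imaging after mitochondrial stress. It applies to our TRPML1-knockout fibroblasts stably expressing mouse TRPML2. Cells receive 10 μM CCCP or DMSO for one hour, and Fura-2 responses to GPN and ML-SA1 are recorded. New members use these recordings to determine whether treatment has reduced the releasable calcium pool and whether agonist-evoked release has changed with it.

ROS can enlarge agonist peaks despite partial depletion when mammalian TRPML1 carries the signal. This line uses oxidant-insensitive TRPML2, so the ordinary interpretation applies.

1. Test each probe on a separate coverslip, so that neither drains the other's pool.
2. Use Ca²⁺-free buffer with 1 mM EGTA to eliminate influx.
3. Normalize baseline-subtracted peaks to DMSO, so that the probes can be compared.
4. Read a shared decrease as probable depletion, because less stored calcium drives less release. If only ML-SA1 falls, check for channel loss or inhibition.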